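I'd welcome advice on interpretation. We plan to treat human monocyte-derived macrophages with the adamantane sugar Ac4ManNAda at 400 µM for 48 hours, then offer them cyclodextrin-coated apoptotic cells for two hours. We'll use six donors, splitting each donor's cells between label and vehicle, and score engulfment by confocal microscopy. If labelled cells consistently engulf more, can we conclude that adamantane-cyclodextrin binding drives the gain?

Most people would ask about donor variation, but splitting each donor's cells already deals with that.

My concern is that one group spends two days with a chemical that your interpretation treats purely as a handle. Living cells can respond to such additions by changing the very function being scored. Neuroscientists meet this with slow calcium indicators: strongly expressed in the mouse dentate gyrus, they make the neurons they report on more excitable.

Your tag could similarly make macrophages readier to engulf anything. You would then overestimate binding's contribution, however well the donors agreed.

In mouse RAW 264.7 macrophages, your regimen is activating with no cyclodextrin at all. CD11b goes up, and CD86 and F-actin rise roughly as they do with lipopolysaccharide, although nitric oxide isn't induced. The adamantane cage is probably why, because soluble derivatives give part of the response and ManNAc does not. Whether human primary cells follow suit needs checking.

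Measure those markers and engulfment of uncoated targets after vehicle, full reagent, amantadine (up to 800 µM) and ManNAc (2 mM), and test the reagent for endotoxin. Then give each donor's labelled cells uncoated targets, coated targets, and coated targets preblocked with amantadine. Claim recognition only for the coated-minus-uncoated difference, much of which blocking should remove.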